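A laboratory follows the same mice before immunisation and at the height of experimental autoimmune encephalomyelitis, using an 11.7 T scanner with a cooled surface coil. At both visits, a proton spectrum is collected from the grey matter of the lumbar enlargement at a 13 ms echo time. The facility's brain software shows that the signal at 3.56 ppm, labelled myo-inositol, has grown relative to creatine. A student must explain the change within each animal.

**1. Which compound most plausibly increased?**

Glycine is the likelier candidate. This neurotransmitter is plentiful in lumbar grey matter and seems to supply most of the peak. Software lacking it can assign its signal to myo-inositol. Using each mouse as its own control does not correct that error, and cord lines generally remain too broad for visual separation at 11.7 T.

**2. How should the student reanalyse the visits?**

She should simulate both compounds for this field and sequence, then fit out to 4.2 ppm to capture myo-inositol's 4.06 ppm resonance. Removing glycine should worsen the residual at 3.45–3.65 ppm, which tests the assignment. She should keep estimates with Cramér-Rao bounds of about 15% or less, count the passes at each visit, and verify that creatine holds steady against water.

**3. What follows if glycine rises but myo-inositol seldom passes?**

That would indicate altered amino acid metabolism accompanying inflammation. Myo-inositol's change would be undetermined, and it could have risen too. Gliosis occurs in this disease, but showing it in these animals takes other evidence, such as astrocyte and microglial stains.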